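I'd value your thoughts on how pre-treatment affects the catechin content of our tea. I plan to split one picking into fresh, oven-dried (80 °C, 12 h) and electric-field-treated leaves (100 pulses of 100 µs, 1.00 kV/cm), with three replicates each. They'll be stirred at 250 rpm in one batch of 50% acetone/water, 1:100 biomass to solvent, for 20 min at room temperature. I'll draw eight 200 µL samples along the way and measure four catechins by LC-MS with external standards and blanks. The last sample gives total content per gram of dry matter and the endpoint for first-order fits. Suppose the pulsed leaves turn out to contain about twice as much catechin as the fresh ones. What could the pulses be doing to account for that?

Your comparison depends on the 20-minute sample recovering the same fraction of catechin from each kind of leaf. Using the same solvent, stirring and time seems to ensure that, but the treatments change the very barriers that control recovery. In fresh leaves, catechins sit in vacuoles behind membranes, walls and cuticle, and the acetone must work its way in. Pulses of 1 kV/cm permeabilise those membranes beforehand, and drying also disrupts them. Twenty minutes at room temperature is unlikely to exhaust unground fresh tissue, so the shortfall will not cancel. Recoveries of, say, 30% and 60% would give your whole result from identical contents, and a gap of that size is quite plausible. External standards and blanks cannot reveal what stays in the leaf.

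Could the pulses instead stimulate synthesis? Catechins already make up roughly 10–20% of tea leaf dry matter, so doubling them would require about another tenth of the leaf's mass to be made in minutes by damaged cells. That is not credible. Differences in ion suppression are possible too, but are unlikely to reach twofold in well-diluted, chromatographically separated extracts.

The pulses are most likely making the same catechin come out faster, and your last sample measures 20-minute yield, not total content. Using it as the endpoint also distorts the first-order fits, because it forces a still-rising curve to finish, inflating the slow sample's rate constant and potentially hiding the real kinetic difference.

To measure content, freeze-dry and finely grind matched portions from each treatment, then extract repeatedly until little more appears, or recover the residues in the same way and add their catechin to what was released. Use those totals as the reference for your curves, fitting the plateau separately if needed. I would expect fresh and pulsed totals to be similar, with the pulsed value possibly a little lower through leakage or oxidation.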